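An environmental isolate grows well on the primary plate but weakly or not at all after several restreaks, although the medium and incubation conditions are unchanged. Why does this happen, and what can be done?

Usually the isolate depended on something the primary plate supplied and restreaking removed: nutrients carried over from the sample, or help from neighbours that provide vitamins and siderophores or destroy peroxide. Go back to the earliest plate and streak it alone, beside its original neighbours, and on medium containing 1 to 10% filter-sterilized sample extract. Growth near a neighbour indicates a helper, while rescue by extract suggests a missing nutrient. Maintain it with the extract, a vitamin mix or about 10% filtered helper supernatant.

The conditions may also be mildly harmful, so that damage accumulates over passages even though nothing has changed. The usual culprits are too much warmth, overly rich medium and too much oxygen. In the same run, try incubating 5 to 10 °C cooler, R2A or tenth-strength medium with 0.05% pyruvate, and a microaerobic jar. Match the source's pH and salinity too.

Finally, the transfers themselves may be at fault, because some organisms die quickly in old colonies or grow poorly from single cells. If growth appears only in the heavy part of the streak, transfer young growth generously and incubate longer, protected from drying.

Freeze the earliest material now in 15 to 20% glycerol at −80 °C, even if it's mixed. Trust a fix only once it lasts three or four passages, and keep a co-culture if none does.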